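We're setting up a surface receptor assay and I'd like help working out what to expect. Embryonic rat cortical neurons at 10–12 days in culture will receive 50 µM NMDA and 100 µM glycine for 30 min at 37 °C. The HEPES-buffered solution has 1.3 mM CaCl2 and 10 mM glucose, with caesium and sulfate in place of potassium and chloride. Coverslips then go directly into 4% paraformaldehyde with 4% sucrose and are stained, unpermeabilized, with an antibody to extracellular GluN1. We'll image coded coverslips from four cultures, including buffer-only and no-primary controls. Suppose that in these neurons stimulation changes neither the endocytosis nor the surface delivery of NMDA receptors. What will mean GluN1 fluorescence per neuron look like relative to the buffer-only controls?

With delivery and endocytosis unchanged, both groups should carry the same number of surface receptors. Their fluorescence will match provided that stimulation does not also change cell geometry, antibody access or which neurons remain to be imaged.

Geometry is the first concern, because swelling would occur only in stimulated cells and would not cancel against the control. In ordinary saline, 30 minutes of NMDA drives sodium entry, chloride and water follow, and somata swell while dendrites bead. That can alter mean pixel intensity without changing receptor number. Here, however, chloride has been largely replaced by poorly permeant sulfate, leaving only about 2.6 mM from the calcium salt. The main route to acute swelling is therefore removed, and residual shape changes should be small.

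Calcium still enters, so injury is the second concern. Leaky membranes would expose intracellular GluN1 and raise the signal, whereas detachment could bias the surviving population. Either would have to affect a substantial share of neurons within the half hour. Calcium-dependent death mostly develops over hours, and these cells are protected from osmotic rupture and fixed immediately. Calpain activation chiefly affects cytoplasmic receptor tails and scaffolds, leaving the extracellular GluN1 epitope in place. Any slight permeabilization from paraformaldehyde should be similar in both groups, as should the effects of caesium and sulfate themselves.

Mean GluN1 fluorescence per neuron should therefore be about the same as in the buffer-only controls, with a ratio near 1 after subtracting the no-primary background. Some redistribution between puncta and diffuse surface staining is possible, but it should have little effect on a whole-neuron measurement.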